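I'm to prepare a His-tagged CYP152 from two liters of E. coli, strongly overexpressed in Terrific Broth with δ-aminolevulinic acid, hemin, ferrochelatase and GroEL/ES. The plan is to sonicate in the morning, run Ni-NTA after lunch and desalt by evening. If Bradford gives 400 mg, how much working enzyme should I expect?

I'd be counting protein while trusting the cells to have fitted each molecule with its cofactor. Supplying a cofactor doesn't guarantee loading, and an affinity tag retrieves soluble molecules whether they're filled or empty.

Here the cofactor is heme, and Bradford can't see its absence. Overexpressed CYP152s can remain 45–60% apoprotein despite all four aids, for unknown reasons. My 400 mg might hold only about 200 mg of holoenzyme.

Much of the rest can still bind heme after lysis, so I'll book another day. I'll clear the lysate with 0.1% polyethylenimine, spin, measure total protein and add 0.02 mg hemin per mg. After 16 hours, preferably cold and dark, I'll spin again and purify. I should then expect about 75% occupancy and roughly half again as much holoenzyme, which I'll check by pyridine hemochromagen and Bradford against an untreated aliquot.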